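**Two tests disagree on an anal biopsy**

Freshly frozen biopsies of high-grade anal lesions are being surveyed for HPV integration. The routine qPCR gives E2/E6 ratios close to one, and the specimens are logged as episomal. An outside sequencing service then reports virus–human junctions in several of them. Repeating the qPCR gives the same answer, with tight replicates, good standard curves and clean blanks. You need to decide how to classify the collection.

**Likely cause:** The virus has opened outside your E2 amplicon. Signal falls only when a break or deletion interrupts the amplified sequence, so a junction in L2, for example, can leave the ratio normal.

**What to do**

1. Relabel the existing results "no E2 disruption detected".
2. Confirm that each extract is unfragmented and contains one genotype. Fixed or degraded tissue is unsuitable, and multiple infections have not been validated.
3. Extend coverage across all of E1, E2, E4/E5, L2 and L1 with five amplicons of about 1–2 kb, using type-specific primers and hydrolysis probes. This is the change that matters most. Every gap remains a blind spot, so do not omit the late genes.
4. Add an E6/E7 reference of similar size. A short reference would make sheared DNA look integrated.
5. Amplify each target separately with a longer extension time, its own standard curve and an efficiency check.
6. Divide the five copy numbers by the E6/E7 copy number and call the lowest result R. Do not average them.
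7. Read R below 0.1 as integrated, 0.1–0.9 as mixed and above 0.9 as presumed episomal. These boundaries are borrowed from cervical specimens and may not transfer. Run intact controls repeatedly through the same handling, and reduce the upper boundary if they score under it.
8. Calculate copies per cell as 2 × E6/E7 copies ÷ copies of a single-copy human gene. Flag negatives above roughly 40 copies per cell, where episomes may hide about a quarter of integrations.
9. Check in a subset that sequenced breakpoints match the depleted amplicons. Ligation-mediated PCR also misses junctions, so repeat it with fresh DNA and another restriction enzyme before rejecting a qPCR call.

**If disagreement persists:** Complete tandem copies can integrate without noticeably lowering any ratio, and a deleted episome can lower one without integrating. A negative result never rules out precancer.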